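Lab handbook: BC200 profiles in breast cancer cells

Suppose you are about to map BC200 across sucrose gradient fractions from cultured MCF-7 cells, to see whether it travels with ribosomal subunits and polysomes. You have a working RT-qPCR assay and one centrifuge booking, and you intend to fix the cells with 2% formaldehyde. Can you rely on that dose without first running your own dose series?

Yes. For BC200 in cultured human cells, 2% is known to restore comigration with ribosomes. Unfixed, this RNA runs as one light peak, and the usual milder doses retain less of it.

1. Give two 80% confluent 15 cm dishes 100 µg/mL cycloheximide for 5 minutes. Keep it present thereafter to hold ribosomes on mRNA.
2. Rock the cells in serum-free medium with 2% methanol-free formaldehyde for 10 minutes at room temperature. This step matters most. Do not reduce the dose to sharpen the absorbance peaks, which will be broad. Going higher may impair lysis.
3. Quench with glycine at 100 mM and wash twice in cold PBS.
4. Resuspend in 5 mM Tris pH 7.5, 2.5 mM MgCl₂ and 1.5 mM KCl, with DTT and protease and RNase inhibitors. Add Triton X-100 and deoxycholate to 0.5% each.
5. Open the fixed cells with five 10-second microtip bursts on ice at about 30% output. Polysomes remain detectable afterwards.
6. Remove debris with a 10-minute top-speed spin and a 0.45 µm filter.
7. Separate on 10–50% sucrose in 20 mM HEPES pH 7.6, 100 mM KCl and 5 mM MgCl₂, with inhibitors, for 2.5 hours at 32,000 rpm in an SW32 rotor.
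8. Combine 400 µL of each fraction with 200 µL of 3× PBS, 6% sarkosyl, 30 mM EDTA and 5 mM DTT. To free the cross-linked RNA, shake with 0.4 mg proteinase K for an hour at 42°C and an hour at 55°C. Purify and assay it.
9. Report the share at 40S or heavier as comigration. It need not equal the share bound in cells, as fixation may miss contacts or catch bystanders.
10. To claim association, pull down aptamer-tagged BC200 from unfixed cells alongside the aptamer alone, and blot for ribosomal proteins.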